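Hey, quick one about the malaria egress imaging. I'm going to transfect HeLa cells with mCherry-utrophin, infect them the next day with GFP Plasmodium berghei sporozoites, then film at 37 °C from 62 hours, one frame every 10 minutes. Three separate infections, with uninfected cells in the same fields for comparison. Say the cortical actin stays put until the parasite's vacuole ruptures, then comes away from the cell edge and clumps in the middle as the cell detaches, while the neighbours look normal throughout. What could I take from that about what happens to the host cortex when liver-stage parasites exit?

The order of events is the useful part. The cortex survives while the parasite grows to fill the cell, then gives way only after the vacuole ruptures, which ties the change to egress. Reporter-expressing neighbours share the illumination, medium and transfection, so their normal appearance argues against imaging damage or a general reporter effect.

I did wonder about HeLa cells standing in for hepatocytes. That would matter if the parasite stalled in them or left by a different route. But P. berghei completes liver-stage development in HeLa cells, including vacuole rupture, detachment and production of infectious merozoites, and the basic machinery linking actin to the membrane is shared across mammalian cells. Exact timing might differ in hepatocytes, but there is no good reason to expect a different basic event.

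For each infection, I'd align the movies on rupture, seen as merozoites spreading into the host cytoplasm, and plot edge versus central actin intensity. Steps that fall within one 10-minute frame can't be ordered, and the movies won't identify the molecular trigger.

You can conclude that, in this model, the host cortex stays in place until vacuole rupture, then withdraws from the cell edge and collapses inward as the cell detaches. That supports a loss of attachment between cortex and plasma membrane during exit, which would plausibly leave the membrane free to bud into merosomes.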